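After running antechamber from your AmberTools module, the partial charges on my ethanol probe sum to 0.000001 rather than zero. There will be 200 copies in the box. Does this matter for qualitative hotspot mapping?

No, it doesn't matter. The residual is rounding in the printed charges, and 200 copies add up to only 0.0002 e. With particle mesh Ewald, that is handled routinely and will have no detectable effect on your hotspot maps.

Use the parameters as they are, and check that tleap reports a total charge very close to zero after adding counterions. If you prefer an exact zero, subtract 0.000001 from one carbon's charge in the mol2 file before building the box.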